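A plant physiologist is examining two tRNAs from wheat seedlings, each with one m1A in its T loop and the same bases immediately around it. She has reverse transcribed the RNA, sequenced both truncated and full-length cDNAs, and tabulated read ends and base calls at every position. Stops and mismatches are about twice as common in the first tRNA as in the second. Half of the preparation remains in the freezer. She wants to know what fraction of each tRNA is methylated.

Follow one molecule through reverse transcription. The enzyme reaches the site's 3′ neighbour and then stops, continues with a wrong base, or continues with the correct T.

Let a be the fraction of reads covering that neighbour which end there. The remaining 1 − a reach the site, where a fraction m mismatch. The visible fraction is therefore s = a + (1 − a)m. Ordinary errors and other modifications also contribute, so confirm the assignment and correct for background, ideally with material lacking the methyltransferase.

Now let f be the occupancy and d the probability that a methylated molecule produces a stop or mismatch. If stopped and extended cDNAs are recovered equally, the corrected signal is s = fd. Correct insertion of T makes d less than one by an unknown amount, so the reads establish only that s ≤ f ≤ 1.

For two tRNAs, s₁/s₂ = (f₁/f₂)(d₁/d₂). The signal ratio equals the occupancy ratio only if d₁ = d₂, which shared neighbours do not guarantee. A twofold signal difference thus supports no ranking: if d₁ were three times d₂, the weaker tRNA would be the more methylated. Coverage appears nowhere in this equation, and a short synthetic standard supplies only its own d.

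Separating f from d requires a second kind of measurement. Purify each tRNA from the frozen half, digest it, and perform nucleoside LC-MS with an isotope-labelled internal standard. Then f = (m1A/A) × N, where N is the number of adenosines per molecule, with an error near 10%. Should a tRNA contain another m1A, measure isolated fragments and verify that they sum to the intact total.

Finally, d = s/f. This value belongs to one site and one protocol, and permits semi-quantitative estimates in later samples. Unequal detection rests on limited evidence from rRNA, with structure an untested explanation, so comparing the two d values is how she learns its extent in these tRNAs.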